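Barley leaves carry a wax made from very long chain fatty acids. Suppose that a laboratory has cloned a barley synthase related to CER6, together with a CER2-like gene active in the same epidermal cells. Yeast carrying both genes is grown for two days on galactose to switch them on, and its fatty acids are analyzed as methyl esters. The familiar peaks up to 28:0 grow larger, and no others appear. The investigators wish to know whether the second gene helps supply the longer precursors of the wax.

A yeast fatty acid profile reflects both the introduced proteins and the conditions under which they were expressed. An accessory protein may appear only to increase supply under one regime, yet support a further two-carbon elongation cycle under another. Because yeast can reach 28:0 unaided, a profile ending there is weak grounds for ruling out extension.

The essential response is to repeat the assay with a constitutive promoter, glucose and a longer culture period. These are adopted as a set, since the deciding factor is unknown.

1. Place each barley gene under the GPD (TDH3) promoter on a high-copy plasmid.
2. Introduce the pair into a wild-type diploid with an intact native elongase. Prepare matching strains with empty vectors, the synthase only and the accessory gene only.
3. Culture replicates of all four in selective glucose medium for 72 hours at 30°C.
4. Demonstrate with standards that traces of 30:0 and longer acids can be measured. Evaluate total amount and chain length independently. A longer product unique to the pair is evidence of extension.
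5. Repeat the test in a different diploid background.

Removing yeast elongase genes to lower the background does not necessarily help. Haploids lacking ELO3 can show no extension with a capable pair, even under GPD and with expression verified. Whether the deletion or the ploidy is responsible remains unsettled.

Until the repeat is complete, the original result should be reported with its promoter, medium, duration and host, and with a statement that longer products may have been concealed. The recommended regime is supported for maize proteins and is not required by every species, so its value for barley must be checked by running both regimes side by side.

Finally, yeast supplies part of the machinery and may fall several carbons short of the plant. A role in barley wax must therefore be confirmed through mutants or complementation.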